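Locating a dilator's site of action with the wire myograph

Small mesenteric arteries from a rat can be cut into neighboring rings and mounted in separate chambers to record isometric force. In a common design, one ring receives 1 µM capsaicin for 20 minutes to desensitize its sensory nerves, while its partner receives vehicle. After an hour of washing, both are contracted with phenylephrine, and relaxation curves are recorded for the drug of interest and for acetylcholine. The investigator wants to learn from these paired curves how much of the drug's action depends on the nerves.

Acetylcholine relaxation has three sources that can cover for one another: nitric oxide (NO), prostanoids and endothelium-derived hyperpolarization. Capsaicin releases calcitonin gene-related peptide (CGRP), which opens endothelial pannexin-1 channels and can nearly eliminate stimulated NO synthesis in an hour. Because prostanoids compensate, the acetylcholine curve may look normal while an NO-dependent drug fails and appears neural. Extra washing is unreliable, since NO synthase expression declines by three hours.

These findings come from one laboratory's perfused male rat mesenteries. Check them in your rings as follows, always with time-matched vehicle partners.

1. Most importantly, examine NO alone. Use spare rings, because high potassium stimulates nerves. Add 10 µM indomethacin for 15 minutes and keep it present. Contract with 70 mM KCl, substituted for equimolar sodium, and apply 100 nM acetylcholine for one minute. Test before capsaicin and at the drug's scheduled time. Potassium without indomethacin leaves the loss hidden.

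2. Apply the NO donor SNAP at 300 nM for two minutes. If SNAP still works while acetylcholine weakens, the deficit is endothelial. Keep those rings and report the effect.

3. Test the drug on phenylephrine tone with and without 100 µM nitro-L-arginine, allowing at least 45 minutes. Include indomethacin, as blockade beyond an hour also recruits prostanoids.

4. With both inhibitors and matched tone, calculate percentage relaxation after vehicle minus that after capsaicin. A surviving difference supports a neural component. If none survives, NO loss could be responsible, although nerves and NO may act in series.

5. Corroborate with 300 nM CGRP(8–37), or with rings taken seven days after applying 10% phenol to the superior mesenteric artery, alongside shams. Phenol also injures sympathetic fibers. Confirm that denervated rings relax to CGRP but no longer to capsaicin.

Adding CGRP(8–37) from 15 minutes before and throughout capsaicin protects NO, but requires proof of desensitization and antagonist washout. Without these controls, report a "capsaicin-sensitive" response that either nerves or endothelial NO could mediate.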